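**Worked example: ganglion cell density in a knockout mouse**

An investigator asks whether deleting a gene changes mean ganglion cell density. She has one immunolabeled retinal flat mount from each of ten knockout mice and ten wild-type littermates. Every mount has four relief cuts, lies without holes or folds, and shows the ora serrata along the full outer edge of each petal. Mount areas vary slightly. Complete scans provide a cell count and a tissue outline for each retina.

Before averaging over a whole specimen, ask whether every specimen represents the same anatomy. Ganglion cells thin out toward the retinal margin. When dissection removes more of that margin from some eyes than from others, those eyes yield inflated densities and reduced totals. The comparison must then be confined to a region, aligned on the optic disc, that survives in them all.

Here the ora serrata, the natural boundary of the retina, is present on every petal, and no interior tissue is lost or obscured. Each outline therefore encloses an entire retina, and the ordinary calculation is appropriate. Cropping to a shared region would discard sound peripheral data with no trimming bias to remove.

For each mouse, calculate density as total cells divided by tissue area, excluding the gaps made by the relief cuts. Compare the ten values per genotype, for example with Welch's t test, and give the difference with its confidence interval. Report totals and areas as well, because eye size or shrinkage can alter density without altering cell number.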